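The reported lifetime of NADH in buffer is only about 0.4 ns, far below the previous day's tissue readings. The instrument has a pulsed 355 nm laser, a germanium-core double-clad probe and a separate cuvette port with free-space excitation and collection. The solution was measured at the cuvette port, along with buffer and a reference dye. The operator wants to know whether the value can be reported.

Report it after the routine checks, since free NADH normally has a lifetime near 0.4 ns. Falsely short values can occur when excitation and emission share the germanium-core probe, because fluorescence from its launch end arrives early and must be gated out. The cuvette port bypasses that fiber, so no such correction is needed.

Use the complete baseline-subtracted pulse, taking its centroid minus the instrument response centroid. Confirm that the buffer contributes negligible signal and that the response was calibrated with the dye at the same port and in the same channel.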